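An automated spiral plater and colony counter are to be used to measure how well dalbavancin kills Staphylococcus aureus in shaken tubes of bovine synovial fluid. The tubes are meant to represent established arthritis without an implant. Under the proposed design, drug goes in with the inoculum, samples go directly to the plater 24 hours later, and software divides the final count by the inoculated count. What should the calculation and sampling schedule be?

Begin with the quantity wanted: log kill = log10(N0/N24), where N0 is the viable load at dosing and N24 is the load a day later. A value of 3 means 99.9% killing.

The first requirement is that N0 describes the right population. In shaken synovial fluid, S. aureus passes from microscopic aggregates to visible clumps within hours, and infected joints can contain both. Dosing time thus selects the size tested, and time zero selects neither. In bovine fluid microplates, postponing the dose six hours typically raises the inhibitory concentration severalfold. If these tubes behave similarly, the design would overrate the drug.

It follows that size must be measured locally, especially as laboratories obtain differing results. Shake your isolate at about 10^5 colony-forming units/ml in your fluid lot at 37°C and 200 rpm. Inspect hourly, and take SYTO 9 confocal measurements at 2, 6 and 9 hours and overnight. Choose one time giving 5–30 µm aggregates and one giving visible clumps. The plate estimates of 6 and 9 hours are only first guesses for tubes. If no aggregates appear, just compare fluid with broth.

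The second requirement is that colonies represent cells. If each plated particle holds an average of k living cells, the counter sees N/k. This factor cancels only if it is equal at both samplings. Therefore, disperse every counting sample with sonication (45 kHz, 5 minutes) and then proteinase K (100 µg/ml, 37°C, 30 minutes), and verify by Gram stain.

Dispersal destroys the structures under test, so obtain N0 from parallel tubes. Give intact tubes an equal volume of double-strength drug in the same fluid. Match loads between sizes and with broth and fluid controls dosed at inoculation. After 24 hours, centrifuge, read inhibition, disperse and plate. Calculate loads per tube, since dosing doubled the volume.

Use one size thereafter if inhibition and killing both match, and otherwise report two sets of results.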